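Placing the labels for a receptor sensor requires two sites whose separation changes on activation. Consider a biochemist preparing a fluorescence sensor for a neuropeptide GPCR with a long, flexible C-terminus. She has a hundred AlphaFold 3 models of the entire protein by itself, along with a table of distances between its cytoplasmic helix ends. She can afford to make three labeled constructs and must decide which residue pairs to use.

Most people would ignore the low-confidence residues and pick the pairs that differ most between the widest and narrowest models. Yet the widest models may have the receptor's own tail packed into the G protein site. Even an uncertain tail can influence the predicted helices, so the sensor could be designed around an artificial movement.

The remedy is to shorten the sequence before prediction, since erasing atoms afterward changes nothing else. First note which models contain an inserted tail and whether they are wider, as no general figure exists for this effect. Cut just past helix 8, check that it stays folded, and generate five models from each of 20 seeds. Confirm that a slightly different endpoint gives a similar spread.

Now rank accessible label pairs using the new ensemble, favoring changes that also appear between experimental active and inactive structures of related receptors. Set aside pairs supported only by tail-filled models. The survivors remain candidates until the labeled protein responds to an agonist.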